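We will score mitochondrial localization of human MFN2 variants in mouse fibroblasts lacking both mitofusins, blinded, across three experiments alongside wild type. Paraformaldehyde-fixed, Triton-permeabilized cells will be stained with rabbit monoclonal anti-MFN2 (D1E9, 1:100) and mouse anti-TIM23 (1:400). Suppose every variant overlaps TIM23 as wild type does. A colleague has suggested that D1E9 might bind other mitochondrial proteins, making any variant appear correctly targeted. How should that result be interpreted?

I first ask what my colleague's explanation would require. D1E9 would have to bind another mitochondrial protein strongly enough to rival the signal from expressed MFN2. The most plausible candidate is the close relative MFN1, and these cells lack it, along with any endogenous MFN2. That leaves an unrelated protein that happens to share the epitope of a monoclonal antibody, which is possible but unlikely at that intensity.

Next I consider whether faint background could disguise a mistargeted variant. If that variant were in the cytosol or endoplasmic reticulum, the antibody would still detect it there, adding diffuse or reticular staining outside the TIM23 pattern. It would then look different from wild type. For background to fool me, the variant would also have to be barely expressed or have lost the epitope, and I would expect those cells to be conspicuously dim. Staining the parental knockout cells at the same settings would show that background level cheaply, but nothing here suggests it is substantial.

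I would therefore read the result as showing that all the variants localize to mitochondria, with no targeting defect detectable by this method. Cross-reactivity is not a persuasive alternative in cells lacking both mitofusins. The conclusion concerns location at light microscope resolution, so whether each variant is correctly inserted in the outer membrane and supports fusion remains a separate question.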